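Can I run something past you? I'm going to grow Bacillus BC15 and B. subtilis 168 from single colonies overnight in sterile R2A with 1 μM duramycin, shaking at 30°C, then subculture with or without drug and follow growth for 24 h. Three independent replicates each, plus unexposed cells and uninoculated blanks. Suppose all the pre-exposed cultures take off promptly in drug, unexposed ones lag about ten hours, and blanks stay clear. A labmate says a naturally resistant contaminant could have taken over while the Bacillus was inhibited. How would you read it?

Let's see what your labmate's idea requires. An inhibited culture does give a resistant stray an opening, but we would need one in all six independent cultures, each started from a single colony. Sporadic contamination is very unlikely to do that. A shared source in the medium, or in the drug stock if the blanks contain it, should also cloud the blanks, and they stay clear.

We also know that unexposed cells get going in drug after about ten hours. An overnight culture therefore allows time for the Bacillus itself to recover, and we need no second organism to explain the growth. A streak plate is a cheap confirmation.

Could the overnight cultures simply have used up the drug? That wouldn't explain prompt growth in fresh drug, assuming we start with comparable viable inocula.

So we read this as real: pre-exposure leaves both Bacillus populations less susceptible to duramycin, and contamination is unlikely. We can't yet say whether the cells adjusted physiologically or resistant variants were selected. For that, we passage them without drug and challenge them again. A returning lag would favour reversible adaptation, while continued prompt growth would favour heritable resistance.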